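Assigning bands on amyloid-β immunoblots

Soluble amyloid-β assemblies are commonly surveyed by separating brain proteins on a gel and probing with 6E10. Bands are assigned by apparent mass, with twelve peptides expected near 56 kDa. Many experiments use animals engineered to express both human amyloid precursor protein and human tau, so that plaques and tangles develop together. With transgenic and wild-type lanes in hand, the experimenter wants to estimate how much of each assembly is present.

These models require one further lane, containing matched lysate from a human tau transgenic without human amyloid precursor protein. Such lysate can yield a 6E10 band at about 55 kDa, inseparable by size from the supposed dodecamer. Wild-type tissue, having neither transgene, cannot expose this. Tau cross-reaction is suspected but unproven, and may not occur in every line. Check with a human tau antibody that the control's tau level equals or exceeds the samples'. If the control gives the band, exclude its experimental counterpart from oligomer totals pending identification. Subtraction is unreliable because lines differ in tau expression.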